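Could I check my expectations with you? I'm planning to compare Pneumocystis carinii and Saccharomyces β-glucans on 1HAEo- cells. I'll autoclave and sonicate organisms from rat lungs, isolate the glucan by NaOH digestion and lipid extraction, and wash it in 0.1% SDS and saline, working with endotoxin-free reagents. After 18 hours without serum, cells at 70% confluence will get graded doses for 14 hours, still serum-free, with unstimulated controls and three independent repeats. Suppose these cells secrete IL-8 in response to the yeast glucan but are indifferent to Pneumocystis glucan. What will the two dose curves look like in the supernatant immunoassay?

If I follow one of these cells, it first spends 18 hours without serum, slowing its growth and probably lowering its background IL-8 output. Glucan particles then settle onto it over minutes to hours. If it recognises them, it begins transcribing IL-8 within an hour or so and secretes the protein over the following hours. IL-8 accumulates in the medium, so the 14-hour sample records a response even if signalling has already subsided.

I wonder whether the cell is still fit to respond after a total of 32 hours without serum. Starvation would have to disable or detach much of the culture to erase the difference, and transformed airway cells generally tolerate this interval. Both arms also share the treatment, and a yeast response would show that the cells remain competent.

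I also consider what arrives with the Pneumocystis particles, since lung-derived material could make an indifferent cell appear responsive. However, autoclaving, alkali digestion and lipid extraction should destroy or remove host cytokines and most microbial stimulants, including much of any endotoxin. These cells are also likely to respond poorly to trace endotoxin without serum to supply soluble CD14 and LPS-binding protein. Residual SDS could injure them, but thorough saline washes followed by dilution into medium should leave far too little. Neither contaminant seems likely to reshape the curve.

On your supposition, I expect the yeast curve to rise with dose above the unstimulated baseline, perhaps levelling off if your highest doses saturate the response. The Pneumocystis curve should stay approximately flat at the unstimulated level, which will probably be measurable because these cells release some IL-8 constitutively. The gap between the curves should therefore widen as the dose increases.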